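Dear student,

A hasty reader of a competitive vaccine assay takes a pale well to mean plenty of antigen. Yet the preservative thimerosal also lowers the signal, possibly by damaging the assay's proteins, so comparison with a preservative-free standard can flatter the vaccine.

Similarly, removing human cells from blood cultures before nanopore sequencing looks helpful, but can give DNA extracts that disable the pores, probably through carried-over contaminants. In both cases, a well-meant treatment seems to follow the sample into the measurement.

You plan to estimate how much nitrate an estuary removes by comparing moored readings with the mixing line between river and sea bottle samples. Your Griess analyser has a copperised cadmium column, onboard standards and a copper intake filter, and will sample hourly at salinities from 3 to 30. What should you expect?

Your filter is also a protective treatment that enters the sample. Leached copper corresponds to the preservative, and the colour reaction to the pores, while your standards and bottles escape exposure. Here, though, less colour means less analyte. Expect readings 20–90% low, generally worse in saltier water, which would masquerade as nitrate removal.

Estuarine thiols and chloride apparently stabilise Cu(I), which destroys the diazonium intermediate before it becomes dye. The column is no reassurance, because its copper should stay metallic, and neither clean standards nor Cu(II) spikes will expose the fault. Please fit a 0.45 µm polyethersulfone filter with a plastic holder and guard, replace it regularly, and check readings against simultaneous bottles taken away from the intake throughout the tide.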